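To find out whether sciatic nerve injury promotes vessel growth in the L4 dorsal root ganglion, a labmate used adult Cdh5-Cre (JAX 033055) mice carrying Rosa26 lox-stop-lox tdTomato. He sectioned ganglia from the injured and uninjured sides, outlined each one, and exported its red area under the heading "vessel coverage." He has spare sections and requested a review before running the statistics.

That column probably includes a large neuronal contribution. This strain labels almost all dorsal root and nodose neurons, presumably through passing embryonic promoter activity, yet leaves sympathetic stellate neurons unmarked. He should stain his spare sections for CD31 and remeasure coverage using only marker-positive tubes. As support is limited to one allele, he should also determine what fraction of NeuN-positive cells are red in several untreated adults, judging background against reporter-negative littermates. For future cohorts, Tie2-Cre (JAX 008863) spares dorsal root neurons, although its labeled macrophages still make vessel staining necessary.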